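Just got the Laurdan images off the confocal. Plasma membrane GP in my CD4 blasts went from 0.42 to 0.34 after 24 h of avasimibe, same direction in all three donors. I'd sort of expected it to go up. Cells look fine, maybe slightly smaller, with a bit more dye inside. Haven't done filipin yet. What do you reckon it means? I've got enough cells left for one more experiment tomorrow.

My first suspicion is that internal dye is pulling down your plasma membrane measurement. Internal membranes have lower GP, and in smaller cells more of that signal falls within the rim you measure. Three donors make the effect credible, but would share that artefact.

A real fall in order comes next. Your expectation was reasonable, but by 24 hours, excess ER cholesterol may have suppressed synthesis and uptake. In activated CD4 cells, avasimibe can also suppress glucosylceramide synthase (GCS), lowering plasma membrane hexosylceramide and raising ceramide. That could shift GP independently of cholesterol, though the direction is uncertain. Third is mild toxicity or early apoptosis, which can cause shrinkage, lower order and greater dye entry while cells still look fine.

Tonight, reanalyse with a thin outer mask, comparing cells of similar size and internal brightness. If the gap disappears, contamination is likely. Tomorrow, assuming you can start treatment today, I'd split the cells this way:

1. Compare vehicle with your current dose and a fivefold lower dose for 24 hours, plus the current dose for two hours. If available, add 24 hour arms with pactimibe (another esterification inhibitor) and eliglustat (a more selective GCS inhibitor than D-PDMP). Include 5 mM methyl-beta-cyclodextrin for 15 to 30 minutes without serum as a low GP control.
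2. Repeat Laurdan with a far-red surface stain to define the mask. Keep temperature, settings and time since staining identical, staggering samples so dye uptake is comparable.
3. Run a small aliquot with annexin V and a viability dye.
4. Freeze pellets, and plasma membrane fractions if numbers allow, for LC-MS of hexosylceramide, ceramide and cholesteryl esters.
5. Fix the rest in paraformaldehyde and stain with filipin at 50 µg/ml, without detergent. Focus in another channel because it bleaches quickly, and measure rim and interior separately.

If GP recovers with the proper mask, it was internal dye. If GP and rim filipin both fall in an annexin-negative population, surface cholesterol has probably dropped. Lower GP with unchanged filipin suggests other lipid changes, though filipin can miss small differences. Favour GCS if avasimibe lowers the hexosylceramide/ceramide ratio and eliglustat reproduces the GP drop while pactimibe doesn't, despite depleting esters. More annexin staining means you need a lower dose or shorter exposure.

If cells are tight, keep just vehicle and your current dose, and prioritise the surface mask and annexin, then the pellets.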